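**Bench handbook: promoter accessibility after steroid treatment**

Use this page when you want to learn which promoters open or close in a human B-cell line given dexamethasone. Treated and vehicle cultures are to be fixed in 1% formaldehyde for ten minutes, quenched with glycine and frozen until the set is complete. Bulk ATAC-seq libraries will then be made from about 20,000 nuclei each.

1. Set the tagmentation block to 55 °C. In fixed human B cells, this raises transcription start site enrichment about 1.5-fold over the usual 37 °C.
2. Keep any native nuclei at 37 °C, because the hotter reaction lowers their enrichment.
3. Allow for extra mitochondrial reads when booking sequencing, since 55 °C produces more of them.
4. Tagment all fixed steroid and vehicle samples for 30 minutes at 55 °C, so that both groups get the same gain, and proceed to crosslink reversal.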